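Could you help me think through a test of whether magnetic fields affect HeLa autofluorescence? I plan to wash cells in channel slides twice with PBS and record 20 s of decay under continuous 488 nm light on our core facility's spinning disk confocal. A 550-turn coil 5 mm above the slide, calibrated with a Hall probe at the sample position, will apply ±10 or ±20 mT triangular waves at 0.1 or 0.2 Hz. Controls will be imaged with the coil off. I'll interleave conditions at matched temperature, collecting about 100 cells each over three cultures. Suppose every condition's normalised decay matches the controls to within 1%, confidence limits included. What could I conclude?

One thing to weigh is that switching the coil off leaves the controls in the room's background field. Earth contributes about 0.05 mT, and stray fields from microscope electronics are typically of that order or smaller at the sample. That is roughly 200–400 times below your peak fields, and it is shared by all conditions. To erase the contrast by saturating a typical flavin radical pair response, the background would need to reach several millitesla or more. That is implausible without a nearby magnet, which your Hall probe would reveal.

Another consideration is whether normalisation could hide an effect. It removes a constant difference in brightness, but your field sweeps through zero to its peak repeatedly within each recording. A prompt response would therefore survive as a ripple, and altered bleaching would change the curve's shape. Radical pair effects ignore polarity, so the ripple would occur at 0.2 or 0.4 Hz, giving four or eight cycles in 20 s. Keep traces aligned to the field waveform when averaging. Coil heating is already addressed by your temperature matching.

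You could conclude that these ±10 and ±20 mT waveforms changed the normalised autofluorescence decay by no more than about 1%, relative to ambient field, in PBS-washed HeLa cells over 20 s of 488 nm illumination. That is a valid, bounded negative result. It leaves room for smaller effects, including those confined to a minor fluorescent pool, and for responses under other illumination conditions or longer exposures.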